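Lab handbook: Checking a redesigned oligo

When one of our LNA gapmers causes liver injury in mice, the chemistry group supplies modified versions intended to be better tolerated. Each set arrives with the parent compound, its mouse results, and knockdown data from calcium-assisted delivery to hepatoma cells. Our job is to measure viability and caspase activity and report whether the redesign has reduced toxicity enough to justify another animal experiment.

1. **Make the dosing medium with galactose in place of glucose.** Per 50 mL, use 43.55 mL glucose-free DMEM, 5 mL FBS for 10%, 0.5 mL of 1 M galactose for 10 mM, and 0.45 mL of 1 M CaCl₂ for 9 mM added. The last 0.5 mL is for oligo. This step matters most. Glucose lets hepatoma cells compensate for damaged mitochondria, so the parent may look almost as benign as an improved version. Galactose removes that protection and exposes death and caspase activation. Even low-glucose DMEM is unsuitable.

2. **Set up matching glucose plates.** Greater toxicity in galactose points toward a mitochondrial contribution, although it may be indirect.

3. **Titrate the parent, the variants and a tolerated oligo to 2–3 µM.** A quiet variant is informative only when the parent causes harm in the same run. Knockdown cannot supply that assurance.

4. **Try exposures from two to five days.** Effects tend to start near 48 hours, with cells lost about a day later. Use the times giving the widest gap between the parent and the tolerated control.

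5. **Normalize within each medium.** Remove background, then divide treated signals by oligo-free signals with the same sugar and calcium. Otherwise, altered growth on galactose could be mistaken for an oligo effect.

6. **Validate before scoring.** Reject the run if untreated galactose cells are unhealthy or the controls overlap. Set cutoffs from the controls, and flag variants that still reduce viability or activate caspases with increasing dose in galactose.

7. **Examine flagged variants further.** Propidium iodide checks for cell death, and JC-1 checks for mitochondrial depolarization.

8. **Report a pass as provisional.** Experience with gapmers in this assay is limited, so compare our calls with mouse outcomes as they arrive. Human cells may miss mouse-specific off-targets and immune effects, and their caspase responses do not prove liver apoptosis.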